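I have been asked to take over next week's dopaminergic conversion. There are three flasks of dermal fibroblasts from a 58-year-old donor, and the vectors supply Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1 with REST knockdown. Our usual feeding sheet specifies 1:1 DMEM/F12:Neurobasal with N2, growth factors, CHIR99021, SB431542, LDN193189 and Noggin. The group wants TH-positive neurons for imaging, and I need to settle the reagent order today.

Most people would simply order what is on the sheet, small molecules included. Is there any reason for me to do otherwise?

There would be if I were converting stem-cell-derived glial progenitors. In those cells the cocktail, especially CHIR99021, holds back TH conversion while general neuronal staining looks fine. I would put them in B27/Neurobasal with growth factors and doxycycline and omit the cocktail.

My flasks contain adult skin fibroblasts, so that concern does not apply. These cells rely on the chemical help. Taking away the cocktail would cost me much of the neuronal yield, and taking away CHIR99021 alone would lower TH efficiency. The sheet already lists the N2 base that suits them, with no valproate, and the six factors are the appropriate set.

I will order everything as listed and run the conversion as usual. I will count TH-positive cells per well and among TAU-positive neurons, and hand them over for imaging as TH-positive neurons, since staining does not establish dopamine release.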